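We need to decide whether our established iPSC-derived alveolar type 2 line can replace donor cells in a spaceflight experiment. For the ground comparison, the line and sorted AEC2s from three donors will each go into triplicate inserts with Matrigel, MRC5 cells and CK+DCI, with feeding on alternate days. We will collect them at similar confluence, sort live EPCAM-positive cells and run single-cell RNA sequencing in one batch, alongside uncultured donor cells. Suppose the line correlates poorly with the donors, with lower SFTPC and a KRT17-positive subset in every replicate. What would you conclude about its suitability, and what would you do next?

That result would show that the line behaves differently from donor cells in this co-culture, but it would not yet show that the line is unsuitable.

Several explanations look weak. A single sequencing batch makes a run effect unlikely, and collecting at similar confluence limits differences in crowding. Fibroblast contamination should be largely removed by the EPCAM sort and would not readily explain KRT17-positive epithelial cells. The uncultured cells will show how far the donors themselves drift. Immaturity could well contribute to lower SFTPC, since iPSC-derived cells tend to be fetal-like, but it explains a distinct KRT17-positive subset less well.

My main concern is that identical conditions mean different things to the two cell types. Adult AEC2s generally need fibroblast support in this medium, whereas an established iPSC-derived line is normally maintained in CK+DCI without feeders. Assuming yours is, the donors receive something they depend on while the line meets a new stimulus. MRC5 cells can supply TGF-beta and other signals that could push it toward a transitional state, with falling SFTPC and rising KRT17. That would recur in every insert, so agreement among replicates cannot distinguish it from an intrinsic defect. I think this is a substantial risk, though I cannot say how much of the gap it would explain.

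Before accepting or rejecting the line, grow it with and without MRC5 cells, in triplicate from the same passage, keeping the inserts, Matrigel and feeding the same. If the comparison has not started, add that feeder-free arm to the same sequencing batch. Judge it against both cultured and uncultured donors on the surfactant program and the pathways your flight experiment concerns. If SFTPC recovers, the subset recedes and those pathways resemble the donors', fly the line feeder-free as a somewhat immature AT2 model. If the mismatch persists without fibroblasts, keep the donor cells.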